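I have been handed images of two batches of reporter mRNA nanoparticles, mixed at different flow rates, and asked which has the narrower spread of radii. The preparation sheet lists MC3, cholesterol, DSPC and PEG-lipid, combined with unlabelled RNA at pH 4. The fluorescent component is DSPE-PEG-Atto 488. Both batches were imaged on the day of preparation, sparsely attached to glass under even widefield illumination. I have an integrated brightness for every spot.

I need to decide which power of radius the brightness represents, because that sets the width of the distribution. Ordinarily I would treat a lipid label as a surface coat and take a square root.

Would that fail here? It would if the sheet listed Rhod-DOPE in the lipid mix. That dye tends to follow volume in MC3 particles, probably because its negative charge lets the protonated lipid gather it into the interior with the mRNA. A square root would then stretch a twofold difference in radius to nearly threefold. But this fluorophore is on a PEG-lipid, whose water-loving chain keeps it at the surface. It reports area, so I can keep the ordinary conversion.

I will subtract background, discard saturated and overlapping spots, and make sure the dim end is not cut off by the detection threshold. Within each batch I will calculate r/r_median = √(I/I_median). Then I will compare the interquartile ranges of those relative radii, resampling whole fields to estimate uncertainty. The batch with the smaller range is the more uniform for its size.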